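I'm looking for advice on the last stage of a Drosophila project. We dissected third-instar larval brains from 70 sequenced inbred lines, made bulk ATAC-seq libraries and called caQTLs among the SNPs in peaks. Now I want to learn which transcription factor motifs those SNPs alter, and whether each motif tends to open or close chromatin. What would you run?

Larval brains contain neuroblasts, maturing neurons and glia. Testing all peaks together can bury a neuroblast factor under caQTLs and chance motif matches from other cells, so divide the test by cell state.

Get single-cell ATAC data from third-instar brains of any strain. Because differentiation is continuous, use topic modeling to group co-accessible regions. Threshold the topics into sets, verify where they are open, remove batch topics and keep ubiquitous regions apart.

For each set, compare its caQTLs only with its own tested, non-associated SNPs. Outside controls would confound disruption with that state's usual motif composition.

Compute delta = score(more accessible allele) − score(less accessible allele). Treat |delta| > 2 as altered, checking adjacent cutoffs too. Use Fisher's exact test for excess alteration among caQTLs, with correction over all motif and set combinations. For direction, sum delta across the set's caQTLs: a positive total points to opening and a negative one to closing.

Run the pooled version as well to find general factors and judge the benefit, for which evidence is still narrow. Motifs alone won't prove which protein binds.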